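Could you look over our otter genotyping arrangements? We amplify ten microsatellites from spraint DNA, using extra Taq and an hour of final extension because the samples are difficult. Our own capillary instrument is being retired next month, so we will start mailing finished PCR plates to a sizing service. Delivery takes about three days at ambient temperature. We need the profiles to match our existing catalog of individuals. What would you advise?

Add EDTA to about 3 mM immediately after cycling, or freeze at −20°C and ship frozen. Three volumes of formamide also works. Otherwise Taq can append another untemplated base to A-tailed fragments, potentially replacing each affected allele with one a base longer during transit. Chilling to 4°C only slows this. Your extra enzyme and long extension encourage it, so reduce both to what complete tailing requires. Not every assay is vulnerable, so size some products fresh, mail treated and untreated portions, and compare positions even where peaks look clean.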